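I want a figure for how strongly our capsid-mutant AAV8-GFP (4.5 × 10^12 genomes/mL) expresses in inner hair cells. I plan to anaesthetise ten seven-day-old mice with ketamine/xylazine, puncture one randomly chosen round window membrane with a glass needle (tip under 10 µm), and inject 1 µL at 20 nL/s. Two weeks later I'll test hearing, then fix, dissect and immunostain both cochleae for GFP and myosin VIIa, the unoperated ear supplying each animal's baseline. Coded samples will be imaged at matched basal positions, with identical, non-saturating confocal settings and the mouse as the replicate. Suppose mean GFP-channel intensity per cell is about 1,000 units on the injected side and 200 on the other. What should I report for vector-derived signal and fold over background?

Report 800 units as the difference between ears and fivefold as the injected-to-contralateral ratio. You cannot yet call these vector-derived signal and fold over background, because the unoperated ear is likely to receive vector too.

In a seven-day-old mouse, the cochlear aqueduct connects the perilymph to the cerebrospinal fluid and opens close to the round window. Your 1 µL, delivered in 50 seconds, is comparable to or larger than the whole perilymph volume, which is roughly 0.6 µL. Some of the 4.5 × 10^9 genomes will therefore be pushed into the cerebrospinal fluid and can enter the other cochlea through its own aqueduct. They arrive at the base, exactly where you are imaging, and inner hair cells are readily transduced.

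The 200 units may thus include real GFP as well as autofluorescence and nonspecific staining, making both of your figures underestimates. The fold change is especially sensitive. If true background were 50 units, for example, the vector-derived signal would be 950 units and the ratio twentyfold. Coding the samples and matching confocal settings cannot separate these contributions.

Add vehicle-injected littermates that receive no vector, and stain and image them alongside the others. With their mean inner hair cell intensity as B, report 1,000 − B as vector-derived signal and 1,000/B as fold over background, with confidence intervals based on mice. Present the opposite ear separately as a measure of spread.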